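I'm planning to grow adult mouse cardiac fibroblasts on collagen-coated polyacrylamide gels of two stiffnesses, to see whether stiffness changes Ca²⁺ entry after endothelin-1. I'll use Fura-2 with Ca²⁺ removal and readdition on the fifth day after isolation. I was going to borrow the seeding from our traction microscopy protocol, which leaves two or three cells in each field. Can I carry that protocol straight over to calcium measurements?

Growth density can decide whether cardiac fibroblasts show any measurable Ca²⁺ entry. On glass, sparse adult mouse cells are myofibroblast-like by day 5 and give weaker release and no detectable entry with angiotensin II, while cultures above roughly 300 cells/mm² show entry. It isn't known whether this extends to coated gels or endothelin-1, so test your seeding first.

From one preparation, make sparse and dense cultures at each stiffness. For the dense ones, first try 10,000 pre-plated cells in a 10 µL drop, after removing standing liquid from the gel. Keep the drop within about 6 mm, which yields around 350 cells/mm² with complete attachment, and add medium after 1–2 hours in a humidified incubator. Compare responses on day 5.

Should entry appear only in dense cultures, use those. Should it appear in both, choose according to the α-smooth muscle actin phenotype you need. If it appears in neither, examine that marker, dye loading, the endothelin stock and entry after thapsigargin. Then compare the two stiffnesses in fields with similar numbers of nuclei.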